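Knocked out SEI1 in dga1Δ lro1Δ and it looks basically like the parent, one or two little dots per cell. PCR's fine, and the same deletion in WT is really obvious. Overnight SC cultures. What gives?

Most likely the knockout is fine and this background hides the phenotype at 30°C, so try 37°C. Without Dga1 and Lro1 there is almost no triglyceride, leaving only a modest steryl ester pool and too few droplets to show much. Warming raises steryl ester content and droplet number, and seipin mutants then accumulate both tiny and supersized droplets. It also changes membrane lipids, which may contribute.

Dilute parent and mutant to OD600 0.1 in inositol-free synthetic medium with 2% glucose and shake for 24 hours at 37°C, with a 30°C set alongside. Check that both stay viable and the parent gains droplets. Sample at OD600 0.5 too, since overnight cultures have had time to accumulate droplets even if nucleation is slow. Take whole-cell z-stacks of about 200 cells from three cultures each. Score integrated intensity per droplet and the fraction of cells with none, comparing distributions because tiny and supersized droplets can cancel in a mean.

If they still look alike, put DGA1 back on a plasmid in both strains. If the usual seipin phenotype appears only in the knockout, the strain is right. If it doesn't, and your PCR only checked junctions, use primers inside SEI1 to exclude a retained copy.

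For a test without heat, put ARE1 under a GAL promoter in a strain lacking all four acyltransferases, add 2% galactose to raffinose cultures and follow new droplets with and without seipin. Expect the knockout to lag early and look abnormal by 24 hours. I'd skip oleate loading, as these cells handle excess fatty acid poorly.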